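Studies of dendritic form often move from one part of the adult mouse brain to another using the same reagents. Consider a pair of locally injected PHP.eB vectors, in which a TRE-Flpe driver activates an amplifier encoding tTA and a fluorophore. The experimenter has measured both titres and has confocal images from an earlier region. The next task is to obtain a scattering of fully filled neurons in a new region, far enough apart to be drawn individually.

The usual first attempt is to reuse the earlier mixture and adjust its strength with saline. This assumes that labelling simply follows infection. In fact, a cell must also leak enough Flpe to ignite the feedback loop. The chance of ignition differs greatly among cell types and declines nonlinearly with viral genomes per cell, so a modest overall dilution may remove most labelling.

Instead, fix the amplifier stock at three fifths of the mixture and let the driver set the density. Measured in genome copies, suitable starting points are one driver per 1,000–10,000 amplifiers in CA1, one per 300 in cortex and one per 30 in Purkinje cells. The last is some 30–300 times the hippocampal requirement.

These values are guides, and the cerebellar one is only lightly tested. Check it with replicate 250 nl injections at 1:10, 1:30 and 1:100, adding a constitutive marker in a second colour. At three weeks, strong marker with few filled cells indicates too little driver, whereas weak marker suggests poor infection. Judge arbor separation slightly off the injection centre.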